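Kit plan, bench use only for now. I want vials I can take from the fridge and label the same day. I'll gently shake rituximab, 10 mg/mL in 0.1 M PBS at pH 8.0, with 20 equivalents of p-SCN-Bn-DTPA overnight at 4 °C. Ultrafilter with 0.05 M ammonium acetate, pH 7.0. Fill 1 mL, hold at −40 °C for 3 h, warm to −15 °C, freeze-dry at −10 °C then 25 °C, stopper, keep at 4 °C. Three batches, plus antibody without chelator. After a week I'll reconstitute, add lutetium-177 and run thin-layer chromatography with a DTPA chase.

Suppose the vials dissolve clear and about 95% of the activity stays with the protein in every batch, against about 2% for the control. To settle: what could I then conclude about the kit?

Thin-layer chromatography reports where lutetium travels, so activity at the protein position could represent chelated metal, loosely adsorbed metal or colloid. The DTPA chase removes loosely held lutetium, while colloid should also appear in the unconjugated control. At 2%, these routes cannot explain 95%. Leftover free chelator would compete for metal and normally migrate away, lowering the result. Had conjugation failed, or the chelator become unusable during drying, the vials would resemble the control.

The strip does not measure protein size, so chelator-bearing fragments could score like intact antibody. Extensive chain cleavage would be needed for that to explain the result, however, and these steps offer little cause for it. Isothiocyanate coupling modifies amines without cutting peptide bonds, and neither a cold night at pH 8 nor freeze-drying should appreciably hydrolyse IgG. The chains are very likely intact.

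Soluble aggregation or reduced antigen binding is more plausible, since lysines are modified and no protective sugar is present. Clear reconstitution excludes only gross precipitation. Such changes would matter for later biological use, but would not undo the labelling result.

The supported conclusion is that the process reproducibly gives vials that survive a week at 4 °C, dissolve readily and label the same day to about 95% through the attached DTPA. That meets the stated bench goal. Longer shelf life remains untested, and claims about monomer content or CD20 targeting would need size-exclusion chromatography and a cell-binding assay.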